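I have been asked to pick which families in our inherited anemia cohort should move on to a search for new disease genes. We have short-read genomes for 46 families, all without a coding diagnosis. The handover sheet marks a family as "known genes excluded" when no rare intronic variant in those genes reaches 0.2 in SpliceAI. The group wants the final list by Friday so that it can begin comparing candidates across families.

I can't trust that label yet. A variant that destroys a branchpoint can score modestly or even zero, so a lower cutoff would still leave gaps. I'll return to all rare variants passing quality and inheritance checks and intersect them with experimental and predicted branchpoint maps. Hits get their own ranking, independent of SpliceAI, led by whole-motif deletions and changes at the branchpoint or two bases upstream. I'll also flag new acceptor dinucleotides between branchpoint and natural acceptor, however weak. Families with either finding need RNA testing before I pass them on.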